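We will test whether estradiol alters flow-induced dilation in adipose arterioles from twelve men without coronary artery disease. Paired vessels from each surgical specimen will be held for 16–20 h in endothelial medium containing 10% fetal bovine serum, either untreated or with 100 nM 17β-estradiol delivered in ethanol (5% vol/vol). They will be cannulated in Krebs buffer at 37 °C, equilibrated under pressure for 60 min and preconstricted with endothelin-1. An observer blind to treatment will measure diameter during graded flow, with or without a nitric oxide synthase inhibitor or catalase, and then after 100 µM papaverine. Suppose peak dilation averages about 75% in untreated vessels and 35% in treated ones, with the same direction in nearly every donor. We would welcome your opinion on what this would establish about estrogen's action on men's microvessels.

The ethanol concentration is the decisive detail. At 5% by volume it is roughly 0.85 M, about fifty times a blood alcohol level of 0.08%, and at least fifty times the usual vehicle concentration of 0.1% or less. Only the estradiol vessels receive it, and they do so for 16–20 hours. Such exposure can be expected to disturb membranes, cause oxidative stress and injure or kill endothelial cells, which could readily account for a fall in dilation from 75% to 35%. An hour in Krebs buffer would remove the ethanol without repairing that damage.

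The other safeguards cannot separate the two agents. Pairing and blinding establish that the difference is real, but solvent injury would also recur in nearly every donor. A preserved papaverine response would show only that the smooth muscle can relax, and altered sensitivity to nitric oxide synthase inhibition or catalase could equally follow from ethanol.

The result would establish that estradiol in 5% ethanol impairs flow-induced dilation, while leaving estrogen's own action unknown. If 5% actually describes an intermediate stock, the final concentration needs to be stated. Otherwise, dilute a 1 mM stock 1:10,000 to give 100 nM estradiol in 0.01% ethanol, and give the paired vessels the same vehicle. Adding a 5% ethanol control alone would merely compare injured vessels. A deficit that persisted with dilute, matched vehicle could be attributed to estradiol at this supraphysiological dose.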